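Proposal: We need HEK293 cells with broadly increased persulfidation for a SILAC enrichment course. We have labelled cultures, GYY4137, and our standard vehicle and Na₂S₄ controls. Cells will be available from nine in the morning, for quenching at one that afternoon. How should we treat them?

Review: Whenever an agent acts through intermediate reactions, I ask whether the exposure is too brief to leave a mark. Sulfide cannot modify reduced thiols directly, which probably helps explain why a 30-minute pulse of its salts can raise almost no HEK293 sites. Labs differ on this, so such pulses need checking locally against polysulfide.

Your timetable, however, allows four hours with a donor that releases sulfide continuously, and these are conditions under which most quantified sites rise in this line. Add 1 mM GYY4137 at nine, run your standard controls, and quench with trichloroacetic acid at one. Have the students enrich as usual and divide each ratio by the median for non-cysteine peptides in the input.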